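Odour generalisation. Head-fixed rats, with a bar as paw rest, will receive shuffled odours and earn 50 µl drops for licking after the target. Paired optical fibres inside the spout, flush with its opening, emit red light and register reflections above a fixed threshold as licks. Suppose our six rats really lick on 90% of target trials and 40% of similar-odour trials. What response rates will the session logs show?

Let's follow a lick from the rat to the log. The tongue comes out to the spout opening, red light leaves one fibre, some scatters back into the other, and the signal crosses threshold. Tissue scatters red light well, and the fibres sit exactly where the tongue is aiming, so we start with a strong signal. A glancing lick could be lost, but rats lick in bouts at roughly six or seven per second, and we are scoring whole trials. Even if we missed one lick in five, roughly independently, we would lose under 1% of three-lick responses. To pull 90% down to 80%, we would have to miss one entire response in nine, which implies a threshold bad enough to notice during setup.

Next we ask what else could send light back. A paw could, but it would have to cover the opening during the response window, since touching the side of the spout does nothing to this sensor. The paws also have a bar to rest on. To lift 40% to 50%, we would need such a reach on one in six of the trials where the rat withholds licking, which is implausibly often.

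Then we follow the water, some of which may stay on the tip. A water surface reflects only about 2% of light arriving head-on, and although a curved drop can return more, it is generally a much weaker reflector than a tongue against the fibres. The reward also arrives after the response has been scored, and the rat drinks it before the next odour. Any remaining film should sit below a sensibly set threshold.

So we expect the logs to show about 90% responding on target trials and about 40% on similar-odour trials, faithfully reflecting the rats' generalisation.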